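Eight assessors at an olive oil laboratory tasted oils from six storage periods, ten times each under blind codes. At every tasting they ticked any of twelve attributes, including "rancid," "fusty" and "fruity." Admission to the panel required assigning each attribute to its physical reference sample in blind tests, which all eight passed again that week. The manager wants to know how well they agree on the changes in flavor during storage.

A hasty result might excuse poor agreement as a difference in wording, and so conceal a real disagreement about the oil. To see whether that excuse applies, consider how the ticks arise.

Write assessor i's proportion for oil s and attribute w as

pᵢ(s,w) = bᵢ(w) + Σₖ Aᵢ(w,k)xᵢ(s,k) + noise.

Here b is a baseline ticking rate, x is the perceived amount of quality k, and A maps qualities onto words. When people choose words by personal habit, A differs between them. Identical changes then land in different columns, which baseline subtraction cannot realign. In that case, one computes distances between stimuli within each person and correlates those.

These assessors, however, have all just matched the same words to the same references. They effectively share A. Subtracting each attribute's mean across oils removes b and leaves

qᵢ(s,w) = Σₖ A(w,k)[xᵢ(s,k) − x̄ᵢ(k)] + noise.

Matching perceptual changes now produce matching entries, so the ordinary comparison by attribute is right.

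1. Build each assessor's table of proportions, with six oils and twelve attributes.
2. Subtract each column's mean, so that generally popular attributes do not masquerade as agreement about storage.
3. List the 72 entries in the same order for everyone.
4. Calculate Pearson's r for each of the 28 assessor pairs, and report the mean.
5. Jackknife assessors for a confidence interval, since pairs share members. Shuffle oil labels within assessors to estimate chance.
6. Correlate centered tables from random halves of each assessor's tastings, and estimate reliability as 2r/(1+r).
7. Plot each attribute against storage time to locate disagreements.

If one reliable assessor reports rising rancidity where another reports rising fustiness, the manager needs to know. Distances could make those two look alike, whereas the direct comparison preserves the difference.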